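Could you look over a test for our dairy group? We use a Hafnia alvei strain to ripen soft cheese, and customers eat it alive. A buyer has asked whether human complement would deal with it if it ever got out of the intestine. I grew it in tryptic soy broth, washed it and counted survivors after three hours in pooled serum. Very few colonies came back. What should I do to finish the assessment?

Before answering the buyer, repeat the assay with cells grown in M9 glucose beside your broth culture, adding only supplements the strain requires. Rich medium can give false reassurance: related E. coli can die in serum after rich broth yet multiply after minimal medium. Wash the cells, test them immediately, and divide final counts by starting counts. Use the higher ratio, treating anything above one as growth. Minimal medium appears to mimic gut-grown E. coli better, but Hafnia may differ, so confirm if possible with uncultured fecal cells from mice carrying only your strain.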